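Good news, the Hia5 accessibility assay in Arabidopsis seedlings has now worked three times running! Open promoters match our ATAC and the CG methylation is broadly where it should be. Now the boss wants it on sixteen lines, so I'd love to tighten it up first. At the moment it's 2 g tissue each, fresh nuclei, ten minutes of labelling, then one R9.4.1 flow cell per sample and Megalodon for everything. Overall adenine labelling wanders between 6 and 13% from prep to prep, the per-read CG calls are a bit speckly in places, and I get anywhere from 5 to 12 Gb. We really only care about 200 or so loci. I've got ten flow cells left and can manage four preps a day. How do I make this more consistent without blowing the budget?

I'd standardise the nuclei input, barcode four samples per flow cell and use adaptive sampling. Two biological replicates of sixteen lines would take eight prep days and eight cells, leaving two spare.

- Count DAPI-stained nuclei and match your best prep, since a varying enzyme-to-nuclei ratio probably explains the wandering labelling. Use one Hia5 batch, fresh SAM, a heat block and a precisely timed stop. Compare labelling on nuclear reads only, as organellar DNA skews it.
- The CG speckle is probably nearby m6A confusing Megalodon's all-context model. Check whether it worsens on heavily labelled reads. If so, re-call CGs from your fast5s with Nanopolish, which tolerates m6A much better, and keep Megalodon for m6A, averaged over roughly 50 bp windows. Nanopolish doesn't model plant CHG or CHH methylation, so validate against an unlabelled aliquot or bisulfite data at your loci. If speckle remains, filter low-confidence calls and average across several CGs, then try masking CGs within about five bases of called m6A or aiming nearer 6 to 8% labelling.
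- Target each locus with 10 kb flanks, roughly 3 to 4% of the genome. Four-way pooling gives about 9 to 22x per sample, and adaptive sampling might triple that.
- Shear to 10 to 15 kb, pool equimolar amounts, and nuclease wash and reload when output drops, which should steady yields.
- Harvest at the same time of day and randomise lines across days and cells.

Run one pool first, and confirm you can get R9-compatible barcoding reagents, as that chemistry is discontinued. If enrichment disappoints, ordinary pooling still supports locus averages once replicates are combined.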